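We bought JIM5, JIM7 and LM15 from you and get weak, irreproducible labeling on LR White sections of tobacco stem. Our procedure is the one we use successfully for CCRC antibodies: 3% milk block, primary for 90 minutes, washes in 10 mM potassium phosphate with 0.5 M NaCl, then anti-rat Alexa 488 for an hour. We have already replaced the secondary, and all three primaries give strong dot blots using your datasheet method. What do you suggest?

My best bet is the 0.5 M NaCl in your buffer. It suits the CCRC antibodies, but it can make LM and JIM labeling faint and erratic, probably by weakening their binding to the glycan. That is easily mistaken for a bad anti-rat secondary. Your dot blots show that the primaries are active, but they were done under different conditions and with plenty of accessible antigen.

Make a second batch of 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). Use it for every wash and for diluting the secondary, since the bound primary sits in that solution for an hour. It is sensible to use it for the block and primary too. Keep your CCRC antibodies in their usual buffer, on separate slides.

Block in 3% milk for 30 minutes, apply primary at 1:10 in milk/buffer for 90 minutes, and wash three times for 5 minutes. Follow with anti-rat Alexa 488 at 1:100 to 1:200 for an hour, wash again and mount in antifade. Keep the slides in a humid chamber, since drying also causes erratic labeling.

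Not every antibody is necessarily salt sensitive, so to confirm the cause, label adjacent sections with JIM7 in the two buffers and image at the same exposure. Include a no-primary control for each, as lower salt may raise background. JIM7 is the best test because it should label tobacco primary walls widely. If you are short of sections, repeat the dot blot in both buffers with a dilution series of antigen.

If lower salt doesn't help, the next suspect is too little primary, particularly if you have carried over a blot dilution. Resin sections expose only their surface epitopes, so try 1:5 overnight at 4°C. If that also fails, label hand sections of fresh stem. A good signal there points to fixation or embedding, and I would prepare new blocks with 4% formaldehyde, little glutaraldehyde and no osmium.

LM15 may stay weak even after the JIMs recover, because pectin masks xyloglucan in tobacco stem. In that case, pretreat with 0.1 M sodium carbonate for 2 hours, then pectate lyase at about 10 µg/ml in 50 mM CAPS with 2 mM calcium chloride, pH 10, for 2 hours. Use adhesive slides and wash well before blocking. Keep separate, untreated sections for JIM5 and JIM7, as this treatment destroys their epitopes.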